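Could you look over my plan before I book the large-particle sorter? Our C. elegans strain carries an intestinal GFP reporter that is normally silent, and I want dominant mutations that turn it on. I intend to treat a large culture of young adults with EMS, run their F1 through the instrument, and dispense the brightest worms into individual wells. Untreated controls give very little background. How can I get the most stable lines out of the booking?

Move the EMS exposure to L2. Ethylated bases can take several replications to become mutations, so adult exposure can produce an embryo with mutant intestinal cells and a normal germline. Such a worm may glow brightly, and no sorting gate can tell you whether it will transmit. Larval exposure gives the mutation time to become fixed in the parent's dividing germ cells.

Hatch bleached eggs without food overnight, feed for about 16–24 hours at 20°C, and treat when the larvae are roughly a third of adult length. Split them into many cultures and sort each separately, sampling early and late progeny. Collect several bright worms per culture, since some will be sterile, but regard only one resulting line as independent. Sibling clusters are usually just a handful.

Then inspect each well's offspring, expecting about three-quarters to glow, or occasionally all. Divide wells with glowing offspring by wells with any offspring, and treat earlier if the ratio is low. Run a small pilot first, because support for this timing is limited and your reporter may behave differently.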